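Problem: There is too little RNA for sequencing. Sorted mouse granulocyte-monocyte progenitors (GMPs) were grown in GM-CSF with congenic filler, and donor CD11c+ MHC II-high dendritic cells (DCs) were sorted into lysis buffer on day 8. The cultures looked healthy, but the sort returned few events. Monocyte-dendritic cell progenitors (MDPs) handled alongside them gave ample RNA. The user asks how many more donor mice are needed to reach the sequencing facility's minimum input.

Move the harvest before ordering mice. MDP-derived DCs peak by about day 7, whereas GMP-derived DCs peak after week two, so neither extra input nor two extra days corrects the timing. Run a 21-day culture, refreshing half the GM-CSF medium twice weekly, and aim to sort on days 16–21, when the DCs should be mostly CD32b+. This window reflects one laboratory's experience, so confirm it by counting donor DCs per well on days 7, 14, 17 and 21. Calculate mouse numbers from the RNA recovered on the best day.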